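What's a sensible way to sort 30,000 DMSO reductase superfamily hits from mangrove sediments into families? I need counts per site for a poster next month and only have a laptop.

I'd use phylogenetic placement on a small, labelled reference tree. It runs on a laptop and separates these closely related families more reliably than best hits do. Assuming you have protein sequences:

1. Gather 300 to 500 full-length references from a published superfamily phylogeny and characterised Swiss-Prot entries. Cover NarG/NxrA, NapA, NasA, DmsA, DorA/TorA, FdhF/FdnG/FdsA, FwdB/FmdB, PsrA/PhsA, TtrA, ArrA/ArxA, AioA and the SerA/ClrA group. Include a broad range of the cofactor-less relatives NuoG (Nqo3) and FhcB to help catch false hits.
2. Align them with MAFFT L-INS-i and build a tree in IQ-TREE with LG+G4 and 1,000 ultrafast bootstraps. Allow a night or so, and check that the families form sensible clades.
3. Add your hits using MAFFT with `--6merpair --addfragments` and `--keeplength`, in batches of a few thousand. Set aside those with fewer than about 50 aligned residues, or about 30 for short reads, which will leave more unresolved.
4. Place them with EPA-ng using the reference tree's model parameters, then label them with `gappa examine assign`. I'd accept a family when its summed placement weight reaches 0.9 and call the rest unassigned.
5. Script a check of every formate dehydrogenase and FwdB hit for cysteine or selenocysteine in the metal-ligand column (residue 140 of E. coli FdhF), first restoring any selenocysteine misread as a stop. Exclude well-aligned hits lacking it, probably NuoG or FhcB, and leave gapped or ambiguous ones unassigned. Other families may use serine, aspartate or no ligand.
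6. Tally by site and normalise to sequencing depth or, better, single-copy marker genes. If the hits are assembled genes, weight them by read coverage, since raw counts mostly reflect diversity and assembly quality.

Run one site first, along with some known sequences left out of the tree and cut to your typical hit length. That shows which families you can really distinguish. NarG and NxrA, PsrA and PhsA, and ArrA and ArxA are often safest reported as pairs.

If setup takes more than a week, DIAMOND against the same references is adequate for a provisional poster figure. Start with sensitive mode, an E-value of 1e-10 and a 10% bit score lead over the next family. KofamScan with just the relevant profiles is another good option for mostly full-length proteins. A missing ligand barely changes a score, so still do step 5, or label those groups "formate dehydrogenase/NuoG-like" and "FwdB/FhcB-like". Either way, use stacked bars per site and show the unassigned and excluded fractions.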